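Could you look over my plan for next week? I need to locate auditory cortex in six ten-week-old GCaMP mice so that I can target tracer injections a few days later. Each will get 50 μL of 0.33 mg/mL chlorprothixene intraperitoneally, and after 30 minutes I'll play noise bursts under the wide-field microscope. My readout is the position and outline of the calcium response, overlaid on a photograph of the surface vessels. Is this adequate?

Yes, it is. Chlorprothixene becomes a concern when the endpoint is sound-evoked arteriolar dilation, which it can severely reduce despite normal-looking wide-field calcium. That rests on example recordings and varies from lab to lab, so anyone measuring dilation should compare their own vessels with and without the drug. Your vessels serve only as landmarks. The signal you need is the wide-field calcium response, whose amplitude and extent change little at this dose.

1. Give the sedative as planned, keep the mouse warm and wait the 30 minutes.
2. Photograph the surface vessels, then keep the same field of view for the calcium recording.
3. Present repeated noise bursts, leaving time for fluorescence to return to baseline between them.
4. Calculate ΔF/F as (F − F0)/F0, where F0 is the mean fluorescence just before each burst, and average the trials.
5. Outline the response using one threshold rule for every mouse, and overlay it on the photograph.

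Keep your sedation protocol, and use those outlines to place the injections.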